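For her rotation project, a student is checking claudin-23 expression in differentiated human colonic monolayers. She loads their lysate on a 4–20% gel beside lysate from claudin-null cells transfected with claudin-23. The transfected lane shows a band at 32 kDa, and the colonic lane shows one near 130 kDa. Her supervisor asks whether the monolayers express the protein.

**Does the mismatch rule out expression?**

No. Endogenous claudins can remain assembled in SDS, so a transfected control does not fix their position.

**How should she identify the band?**

She should image entire lanes from her colonic cells, comparing a non-silencing control with two independent knockdowns. She can accept any band that both knockdowns diminish, wherever it lies.

**If the high band diminishes, what can she report?**

She has detected claudin-23 in a band consistent with an SDS-stable oligomer. Dividing 130 by 32 suggests roughly four subunits, but the composition remains unproven.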